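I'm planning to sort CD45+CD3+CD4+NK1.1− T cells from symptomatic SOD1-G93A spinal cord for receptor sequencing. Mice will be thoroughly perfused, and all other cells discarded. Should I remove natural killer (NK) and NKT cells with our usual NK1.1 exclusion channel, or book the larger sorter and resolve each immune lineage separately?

Blood T cells would be the obvious concern, but perfusion addresses that. You are also letting one marker remove cells in unfamiliar territory, where it may catch additional types, just as the vessel label Cdh5-CreERT2 catches trophoblast in the placenta.

In these cords, microglia and other myeloid cells can carry NK1.1, making NK cells seem more plentiful. Accounts vary between labs, so someone counting NK cells would need to check.

For it to hurt you, though, you would have to want those myeloid cells or draw conclusions from the discarded fraction. You do neither, and a microglial cell belongs in the waste whether it carries NK1.1 or not. Use your usual exclusion channel, and collect the T cells as planned.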